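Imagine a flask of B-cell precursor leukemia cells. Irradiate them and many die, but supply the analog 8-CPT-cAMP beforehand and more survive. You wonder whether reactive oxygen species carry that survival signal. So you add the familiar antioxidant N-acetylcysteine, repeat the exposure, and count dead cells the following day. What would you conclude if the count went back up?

Look at which two compounds now share the flask. N-acetylcysteine and 8-CPT-cAMP are each tolerated, but together they send these cells into apoptosis in large numbers, even if you never switch on the irradiator. You would think you had interrupted a survival signal when you had introduced another way to die.

Is that simply what happens when oxidants disappear? Apparently not, because vitamin C scavenges them without this killing. The cAMP effector EPAC and sustained calcium elevation are implicated, although the mechanism is unsettled.

So use vitamin C, ascorbate, at 100 micromolar for an hour before the analog. Prepare four treatments: vehicle, analog, scavenger and both. Irradiate half of each. Which tube do you read first? You read the unirradiated one with both compounds. If it has clearly more death than either alone, change scavengers.

If it passes, divide each irradiated viability by its unirradiated partner and subtract from one. Protection is how far the analog lowers that number. Should oxidants fall while protection holds, you have evidence against their being required.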